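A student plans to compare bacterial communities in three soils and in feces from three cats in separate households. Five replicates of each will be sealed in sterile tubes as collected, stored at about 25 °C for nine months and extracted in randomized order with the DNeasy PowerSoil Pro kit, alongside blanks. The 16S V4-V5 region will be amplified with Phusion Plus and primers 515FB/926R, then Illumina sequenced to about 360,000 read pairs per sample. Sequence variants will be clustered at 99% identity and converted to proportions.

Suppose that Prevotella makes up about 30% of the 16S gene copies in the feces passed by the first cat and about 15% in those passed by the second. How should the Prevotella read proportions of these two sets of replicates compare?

Let's follow the material from cat to sequencer. We start with a twofold difference in Prevotella, but we measure whatever DNA is in the tubes nine months later. The feces are sealed as collected, so they stay moist and warm, with no preservative. In effect, we have set up a long incubation.

What happens inside? Fermentation continues, accessible carbohydrate runs out, and acids and ammonia accumulate. Prevotella is an anaerobe that forms no spores and depends largely on carbohydrate. Sealing may spare it some oxygen, but we would still expect it to die back and its released DNA to be degraded. Meanwhile, spore formers and other tolerant organisms can grow or persist, changing the denominator of every proportion.

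Could the ratio survive anyway? We would need Prevotella's share to change by the same factor in both cats' samples, although they differ in community, dietary residue, moisture and pH. A mere twofold difference in retention could erase the gap, and months of growth and decay can produce much larger changes. The five replicates might agree well simply because they decayed alike.

We might also wonder about extraction and primer bias. However, Prevotella lyses readily and these primers cover it well, so that should be modest beside the storage effect. Blanks, randomization and deep sequencing cannot recover the starting community.

So we should not expect 30% and 15%, or a dependable two-to-one ratio. Most likely Prevotella will be far lower in both sets, possibly near the detection limit, and even their order is unreliable. To compare the feces as passed, we should freeze aliquots promptly at −80 °C or extract at once and freeze the DNA. If ambient storage is unavoidable, we need a stabilizer validated for that duration.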